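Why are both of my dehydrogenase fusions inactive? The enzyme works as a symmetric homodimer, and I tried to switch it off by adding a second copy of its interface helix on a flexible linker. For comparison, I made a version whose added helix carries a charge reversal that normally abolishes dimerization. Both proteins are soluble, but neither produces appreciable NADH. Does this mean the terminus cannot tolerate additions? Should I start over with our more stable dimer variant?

You can't tell yet, because both helices may be binding. Your charge reversal breaks the dimer when both subunits carry it. The added helix meets a normal surface and is tied right beside it. Its effective concentration can be millimolar, enough to fill most sites even after a hundredfold loss of affinity.

Make a fusion with the same linker and the helix residues shuffled, checking that the contact residues no longer line up along one face. Measure it alongside the native-helix fusion and unfused enzyme, all at one concentration in your actual assay buffer.

If the shuffled version has unfused activity, your block is specific, and the charge-reversed helix probably retains some binding. If it is also inhibited, try a different shuffle and the linker alone before blaming the terminus.

Switching to the stabler dimer may not help. A surface that holds its partner better may also hold a copy of the partner's helix better, so that variant would need its own set of controls.

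This advice has direct support from only one protein, but the shuffled fusion will test it in yours.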